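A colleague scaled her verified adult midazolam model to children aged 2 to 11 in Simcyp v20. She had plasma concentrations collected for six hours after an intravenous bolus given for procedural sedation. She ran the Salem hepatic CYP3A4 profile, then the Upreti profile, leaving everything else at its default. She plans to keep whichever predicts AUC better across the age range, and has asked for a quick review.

Check the route first: these children received an intravenous bolus, so her comparison is sound. In v20, choosing Salem also brings a maturing intestinal curve, while Upreti brings none. For an oral drug with heavy gut metabolism, she would have to set that curve explicitly and test it separately. Injected midazolam bypasses intestinal first pass, so she can proceed with the defaults. She should calculate predicted/observed AUC and favour the profile with ratios near one at all ages. Laboratories disagree about which profile performs better, so her own data should decide.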